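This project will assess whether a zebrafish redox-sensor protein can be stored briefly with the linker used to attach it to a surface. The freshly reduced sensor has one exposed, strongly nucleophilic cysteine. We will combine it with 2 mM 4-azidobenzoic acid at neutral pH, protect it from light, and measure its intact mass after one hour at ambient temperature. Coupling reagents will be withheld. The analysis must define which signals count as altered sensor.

Two signals will be specified in advance as possible linker products: a sulfenamide at +135.12 Da, calculated as 163.13 − 28.01 for nitrogen release, and a sulfur-loss form at −32.06 Da. Our processing range will include both. Withholding coupling reagents does not guarantee an unchanged sensor, because millimolar aryl azides can react with activated thiols within an hour. Either signal will count as thiol modification if it is missing from solvent-only and thiol-blocked controls. With little evidence beyond one protein and one azide, we will make no assumption about yield.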